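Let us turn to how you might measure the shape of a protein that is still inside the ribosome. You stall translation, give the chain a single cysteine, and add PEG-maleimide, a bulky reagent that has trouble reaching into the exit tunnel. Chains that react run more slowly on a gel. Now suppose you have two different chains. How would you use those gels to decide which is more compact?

You will be tempted to pick the one with less shifted material. But walk the cysteine out of the tunnel, and labelling levels off at a height peculiar to that construct. With SecM in cell extract, where this is established, an extended chain can top out near a quarter and a compact one near a half. Compare them at an exposed site and you get the answer backwards. Why the different heights? Perhaps outside structure shields the cysteine, or perhaps aggregates dilute the signal. Those remain guesses.

So ask where each chain loses its labelling. That is the advised approach, though a head-to-head test against single readings is still missing. Put cysteines, one at a time, at 45, 40, 35, 30, 25 and 20 residues from the P-site. Measure the fraction shifted, with known compact and extended chains alongside. For anything other than SecM in extract, check the plateaus and adjust those positions.

Now trace each curve inward from its own plateau until it plunges and stays down. The chain that plunges further from the P-site has fitted more residues into the tunnel, and that is the one you call compact.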